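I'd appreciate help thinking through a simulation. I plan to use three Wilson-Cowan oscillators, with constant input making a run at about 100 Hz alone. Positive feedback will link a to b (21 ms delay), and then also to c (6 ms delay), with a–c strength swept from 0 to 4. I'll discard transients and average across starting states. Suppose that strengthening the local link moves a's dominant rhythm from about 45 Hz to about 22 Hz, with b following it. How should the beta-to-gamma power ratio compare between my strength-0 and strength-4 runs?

The timescales are compatible with the stated shift. With 21 ms each way, the a–b round trip takes 42 ms, corresponding to about 24 Hz, with a second mode near 48 Hz. Allowing a little response lag gives roughly 22 and 45 Hz. The local round trip of 12 ms is close to the intrinsic 10 ms period. Other delays could well give other frequencies, but that limits generalisation and cannot affect a comparison in which both delays stay fixed.

Strong coupling could also saturate the sigmoid and distort the 22 Hz wave, putting harmonics at 44 and 66 Hz, within gamma. To undo the rise in the ratio, these would have to outweigh the fundamental as heavily as gamma outweighs beta at strength 0. Even a sawtooth has only a quarter of its fundamental's power in the second harmonic and a ninth in the third, so that is implausible with 22 Hz dominant. Complete saturation is excluded because the rhythm persists.

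The beta-to-gamma ratio should therefore be clearly higher at strength 4 in both a and b. With conventional bands of 13–30 Hz and 30–80 Hz, it should move from well below one at strength 0 to probably above one, with harmonics limiting the size of the rise.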